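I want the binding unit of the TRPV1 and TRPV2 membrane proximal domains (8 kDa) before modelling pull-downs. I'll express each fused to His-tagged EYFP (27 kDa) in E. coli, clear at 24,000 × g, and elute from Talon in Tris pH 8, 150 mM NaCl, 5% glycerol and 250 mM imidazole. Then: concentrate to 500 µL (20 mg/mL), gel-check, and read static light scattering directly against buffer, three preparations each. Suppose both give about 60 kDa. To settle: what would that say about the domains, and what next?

Each fusion is 35 kDa, so 60 kDa looks at first like mostly dimer. But I'm comparing that reading with a calculated monomer mass, which assumes that the tag contributes mass and no association. The buffer blank removes solvent scattering and does nothing to test that assumption.

Ordinary EYFP lacks the monomerizing A206K substitution and dimerizes weakly, with a dissociation constant of roughly 0.1 mM. That is negligible in many assays, but 20 mg/mL of this fusion is about 0.57 mM. Solving the monomer–dimer equilibrium puts roughly three quarters of the protein in dimers. Light scattering reports a weight-average mass, so I expect about 0.25 × 35 + 0.75 × 70, or 61 kDa, even if the domains never touch. Agreement between TRPV1 and TRPV2, or among three preparations, would not help, since all share the tag and concentration.

I also wonder about measuring without separation. A little aggregate could raise the average without showing on a denaturing gel, and interactions at this high concentration could shift it either way. Those effects could be appreciable, but I don't need them to explain the number, because the tag already accounts for it.

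So 60 kDa would not show that either domain is dimeric. It is what monomeric domains on EYFP should give, although it doesn't exclude some domain association. I would remake the fusions with A206K EYFP, or cleave off the tag, and run size-exclusion chromatography with multi-angle light scattering across several concentrations, alongside the tag alone. Monomers should give about 35 kDa as fusions or 8 kDa after cleavage, and true dimers about 70 or 16 kDa. At low micromolar pull-down concentrations, the EYFP dimer will largely dissociate in solution, so I would not build a dimeric binding unit into the model from this measurement.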